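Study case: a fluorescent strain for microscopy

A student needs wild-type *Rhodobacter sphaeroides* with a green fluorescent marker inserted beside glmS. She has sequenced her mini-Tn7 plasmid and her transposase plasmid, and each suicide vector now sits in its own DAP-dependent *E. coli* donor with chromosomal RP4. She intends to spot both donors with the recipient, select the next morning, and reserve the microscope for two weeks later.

**1. What could upset her schedule?**
This triparental mating can yield no integrants in *R. sphaeroides*, even with correct plasmids.

**2. What should she add from the start?**
She should include a DAP-dependent helper strain carrying pEVS104. Although seemingly redundant with the donors' RP4, it improves recovery. Evidence is limited, so a helper-free control is worthwhile.

**3. What should she build in parallel?**
She should make a recipient expressing tnsABCD from a replicating pBBR1 plasmid. This raises recovery substantially, probably because transient transposase expression is limiting. After insertion, she grows cells without selection and patches for plasmid loss.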